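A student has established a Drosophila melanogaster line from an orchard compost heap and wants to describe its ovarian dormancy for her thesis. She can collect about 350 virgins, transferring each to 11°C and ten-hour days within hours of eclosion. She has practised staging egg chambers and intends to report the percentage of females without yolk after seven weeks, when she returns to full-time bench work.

**1. What should she change first?**

She should spread the dissections over weeks 0, 1, 2, 3, 4, 6 and 9, taking four independent vials of ten each time. At each date, she should calculate the share with at least one chamber at stage 8 or beyond. The low point after the early rise marks her line's deepest arrest.

**2. Why would week seven alone mislead her?**

Arrest weakens without any rewarming. Typically, something like half of females have yolk in the first fortnight, the fewest have it near week three, and half have it once more by weeks six to nine. She could therefore call a line weakly dormant after missing its strong arrest. These expectations come from one laboratory, and her orchard line may differ in timing and depth.

**3. Would a fall between weeks two and three prove that yolk was resorbed?**

It would not, because each dissection uses different females. Resorption is the likely explanation, and recording degenerating chambers can support it, but it remains an inference.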